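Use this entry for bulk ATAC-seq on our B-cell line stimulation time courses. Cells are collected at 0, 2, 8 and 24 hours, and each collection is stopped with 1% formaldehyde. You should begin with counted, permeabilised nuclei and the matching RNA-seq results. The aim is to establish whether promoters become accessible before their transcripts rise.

1. Preheat a thermocycler to 55 °C. This is the key choice: fixed nuclei give roughly 50% higher transcription start site (TSS) enrichment than at the familiar 37 °C, although native nuclei do worse. Support across cell lines is thin, so try both settings on any new line.
2. Suspend 20,000 nuclei in 6.6 µL PBS with 0.04% BSA, which limits sticking.
3. Add 10 µL 2× Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5. Nextera buffer can substitute because it behaves similarly.
4. Incubate for 30 minutes without shaking. Give every time point the same temperature, or technical shifts in motif accessibility could resemble biology.
5. To undo the crosslinks, add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K. Shake at 1,000 rpm and 65 °C for 15 hours, then purify.
6. Sequence generously, since half the reads or more may be mitochondrial. The heat increases that share and slightly reduces enhancer coverage.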